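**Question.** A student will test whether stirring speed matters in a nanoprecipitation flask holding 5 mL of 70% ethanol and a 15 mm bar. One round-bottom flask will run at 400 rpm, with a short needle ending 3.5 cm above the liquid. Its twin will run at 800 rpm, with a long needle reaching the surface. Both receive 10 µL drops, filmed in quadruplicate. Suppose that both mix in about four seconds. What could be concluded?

**Model answer.** The arms differ in where the addition is released as well as in how hard it is stirred. Dispersal depends on both, probably because a drop with some momentum enters the circulation directly, whereas one laid on top must wait to be drawn in. When each arm has one advantage, two large effects can cancel.

Here the slower flask has the fall. Equal times would show only that these two combinations perform similarly, within a scatter that is often several seconds. Concluding that speed is unimportant above 400 rpm would be a mistake.

In this range, doubling the speed at a fixed height shortens mixing three- to fivefold, and a 3.5 cm fall shortens it five- to eightfold. A raised feed can therefore keep up with a surface feed stirred twice as fast. The trade fails at 200 rpm, where height doesn't help. The student should clamp the tip at 0, 1.75 and 3.5 cm from the surface, run each height at 200, 400 and 800 rpm with at least four repeats, and judge the effect of speed within each height.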